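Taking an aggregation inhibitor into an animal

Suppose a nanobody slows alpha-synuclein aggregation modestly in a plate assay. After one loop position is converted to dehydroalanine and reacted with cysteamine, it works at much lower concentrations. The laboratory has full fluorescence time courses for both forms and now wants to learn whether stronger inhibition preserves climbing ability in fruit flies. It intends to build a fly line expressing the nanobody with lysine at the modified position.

The fly experiment answers this question only if the lysine protein is itself a stronger inhibitor, and the working assumption should be that it is not. A ribosome installs an L residue. Addition to dehydroalanine yields a D/L mixture, and the reactions may leave the loop in a different conformation. Either difference could carry the improvement, although neither has been shown to. Flies that failed to benefit might therefore simply be expressing a poor inhibitor.

Before making the line, purify the lysine nanobody and put half through the full modification procedure, to test the effect of handling alone. Assay both halves alongside the parent and the cysteamine product at matched dilutions. Fit unseeded curves for k₊kₙ and k₊k₂, the products of the elongation constant with the primary and secondary nucleation constants. Measure elongation separately with about 30% seeds.

Build the line only if untreated lysine matches the adduct in both potency and mechanism. Some mimics do behave like natural residues, and the failure rate is unknown. If this one differs, testing the improvement in animals requires delivering chemically modified protein.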